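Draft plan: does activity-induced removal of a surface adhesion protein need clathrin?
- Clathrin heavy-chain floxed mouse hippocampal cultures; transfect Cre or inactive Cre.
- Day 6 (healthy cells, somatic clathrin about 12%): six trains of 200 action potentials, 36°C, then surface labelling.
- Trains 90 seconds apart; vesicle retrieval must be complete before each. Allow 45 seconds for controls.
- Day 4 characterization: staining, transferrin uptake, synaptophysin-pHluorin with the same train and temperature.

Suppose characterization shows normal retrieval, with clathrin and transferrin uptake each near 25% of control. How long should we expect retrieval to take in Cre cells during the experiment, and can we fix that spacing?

Cre stops new clathrin being made, but the existing protein goes on decaying, so your day 4 cells and day 6 cells are different preparations. Somatic clathrin roughly halves again between them, from 25% to 12%, and neither figure tells you how much remains in boutons. Healthy cells on day 6 argue against gross Cre or transfection toxicity, though they say little about retrieval speed.

Transferrin uptake at 25% shows that the depletion matters for receptor uptake. Normal retrieval alongside it has two readings. At 36°C, vesicle membrane may be retrieved largely without clathrin, in which case day 6 could look normal too. Alternatively, terminals may need clathrin but have enough in reserve at 25%, in which case another halving could slow them sharply. Your characterization cannot separate these, and it gives no basis for scaling 45 seconds by the clathrin level.

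The trains also do more than trigger removal of your adhesion protein. Each loads the recycling machinery, and clathrin helps rebuild vesicles from internalized membrane even when the initial uptake does not need it. A normal first response could therefore precede a slower or smaller sixth. Temperature and train length are matched, so those raise no concern. The pHluorin signal depends on reacidification as well as retrieval, but that makes its return to baseline a conservative criterion. Surface labelling comes afterwards and cannot disturb the trains.

Retrieval within about 45 seconds is thus plausible in Cre cells, but you have no dependable estimate for day 6, and the twofold margin in your spacing may or may not cover it. If it does not, leftover vesicle membrane could alter adhesion protein removal indirectly and look like a clathrin requirement.

Leave the spacing provisional and move the pHluorin measurement to day 6, running all six trains in Cre and inactive-Cre sister cultures. If fluorescence returns to baseline before every subsequent train, fix 90 seconds. If not, lengthen the interval for both groups until it does, and if recovery stalls altogether, use an earlier day at which it completes.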